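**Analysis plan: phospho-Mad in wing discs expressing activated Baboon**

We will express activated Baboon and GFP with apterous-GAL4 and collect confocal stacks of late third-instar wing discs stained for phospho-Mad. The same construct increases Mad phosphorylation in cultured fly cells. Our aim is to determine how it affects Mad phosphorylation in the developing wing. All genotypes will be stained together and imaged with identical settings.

**Prediction.** Baboon and Thickveins share the type II receptor Punt, which remains at endogenous levels, and both can act on Mad. We will treat staining as residual Thickveins signal plus direct Baboon output. We predict a net decrease, because Baboon probably sequesters Punt while dSmad2, its preferred substrate, blocks direct output. Testing only for an increase, as unstimulated cultures would suggest, could misclassify suppression as no effect.

**Primary measurement.** GFP will define the actual expression domain. We will measure background-subtracted intensity near the central stripes to detect loss and in the lateral pouch to detect gain. Each dorsal region will be compared with its ventral counterpart, and those differences compared with driver-only discs. Staining will count as failed only if endogenous signal outside the domain is also missing. Thickveins knockdown will provide the reference for loss.

**Main mechanistic test.** We will compare Baboon alone, Punt alone and both together, balancing UAS copy number. Recovery in the combination, without ectopic signal from Punt alone, will support titration. Overshoot will count as recovery.

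**Direct output.** We will knock down dSmad2 with and without Baboon, avoiding missense alleles whose products might still compete. Broad signal confined to the combination will indicate substrate competition. Its persistence after additional Thickveins knockdown will support direct phosphorylation of Mad.

**Normal function.** We will stain Baboon mutants. If their gradient is nearly normal, we will describe suppression as a consequence of overexpression.

**Limits.** Existing evidence for suppression is sparse and qualitative, so we will report values for each disc and repeat with a second driver. Weak expression or abundant Punt could prevent suppression, and scarce dSmad2 could let direct output dominate. Rescue will not prove titration, since Punt may enhance Baboon itself. Conclusions will apply only to larvae, with pupal signaling and adult defects assessed separately.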